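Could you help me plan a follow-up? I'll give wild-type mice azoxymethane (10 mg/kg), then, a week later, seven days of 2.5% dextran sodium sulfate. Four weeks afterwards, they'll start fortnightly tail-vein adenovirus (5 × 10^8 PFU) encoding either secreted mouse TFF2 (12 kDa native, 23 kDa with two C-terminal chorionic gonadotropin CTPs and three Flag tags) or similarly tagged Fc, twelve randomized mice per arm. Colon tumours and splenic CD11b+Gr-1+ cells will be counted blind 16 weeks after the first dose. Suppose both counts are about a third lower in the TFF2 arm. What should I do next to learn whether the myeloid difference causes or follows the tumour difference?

My first thought is that nearly doubling TFF2's mass could disturb its folding or binding. But CTPs are flexible extensions outside the disulfide-bonded trefoil domains, and inactivation would push the arms together. With both counts a third lower, the tags might have cost potency, but they are unlikely to explain the difference.

What else differs between the arms? Capsid-driven inflammation should largely cancel if the preparations have similar particle-to-PFU ratios. Fc could engage myeloid receptors, which wouldn't cancel, but it would have to raise both counts by about half to create this result. That seems unlikely for soluble, unaggregated Fc.

I also wonder how long exposure lasts. Immunocompetent mice develop neutralizing antibodies to adenovirus within about two weeks, so later injections probably deliver little. That leaves the comparison valid, but suggests the decisive events happen early. By week 16, fewer tumours could themselves account for fewer splenic myeloid cells.

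So I'd next sample both arms before dosing and at roughly one, two and four weeks, measuring plasma TFF2, colitis, microscopic tumour burden, and Ly6G and Ly6C subsets in spleen and colon. Lesions will probably already exist at the first dose, so I'd look for a myeloid fall while burden is still equal, and check that these cells suppress T cells. Because order alone can't establish cause, the key experiment is an add-back during that window: repeatedly transfer CD11b+Gr-1+ cells from tumour-bearing control donors into both arms, alongside sham transfers, confirming that colonic numbers in TFF2 mice return to control levels. If this closes the tumour gap, the myeloid reduction probably mediates protection, especially if verified depletion mimics TFF2 and leaves it little further benefit. If protection survives restoration and myeloid counts fall only after tumour burden diverges, the myeloid difference probably follows the tumours.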